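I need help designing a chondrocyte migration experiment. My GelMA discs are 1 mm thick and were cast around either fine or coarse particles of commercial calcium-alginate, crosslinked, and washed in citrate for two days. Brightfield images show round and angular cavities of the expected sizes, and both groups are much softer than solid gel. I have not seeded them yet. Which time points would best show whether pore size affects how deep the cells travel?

First establish that those cavities are empty, or you may confuse pore size with leftover alginate. Citrate removes calcium, but long chains can remain inside crosslinked GelMA, and partly leached gels are soft too.

Remake the particles from alginate shortened to about 16 kDa. Stir a covered 20 mg/mL solution at 80 °C for three days, dialyze at a 3.5 kDa cutoff and freeze-dry. Keep your 48-hour leach.

Labs have had mixed success, so before scheduling cells, image the centers of pilot discs containing fluorescein-labeled alginate before and after leaching, alongside unheated controls.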